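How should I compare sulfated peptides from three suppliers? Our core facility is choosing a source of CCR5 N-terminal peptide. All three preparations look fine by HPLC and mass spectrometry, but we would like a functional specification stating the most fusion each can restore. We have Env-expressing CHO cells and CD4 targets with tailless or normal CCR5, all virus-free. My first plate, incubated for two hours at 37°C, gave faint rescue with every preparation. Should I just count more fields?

Change the incubation first, because extra counting could just give you a precise underestimate. Although peptide binds rapidly, the tailless receptor seems to need hours to engage afterward. At 37°C, Env probably decays before much of that happens, so good material can look weak.

What helps most is giving the cells a long period together, with peptide, while fusion is blocked. Don't economize by spiking it in near the end. The slow stage apparently runs only while peptide is bound.

Start with a temperature series to locate the warmest point at which each target fails to fuse, including tailless targets with each preparation. Expect around 27°C for tailless and 18°C for normal CCR5. Avoid putting both at 18°C, where the tailless form engages badly. Check surface receptor levels too, and match or document them, since a twofold mismatch can matter considerably.

On assay day, bring effectors, targets and 200 μM peptide together at once. Leave them for two hours at the tailless arrest temperature, alongside wells lacking peptide. Keep the normal reference at its own arrest temperature. Shift everything to 37°C for another two hours with no medium change, then take your images.

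For each well, F is the number of fused cells divided by that number plus the unfused targets touching an effector. Each supplier's percent rescue is 100 × [F(tailless with peptide) − F(tailless without)]/F(normal).

To show that nothing fused early, add saturating gp41 inhibitor to spare wells immediately before the shift. You should see virtually no mixed dye. Also try progressively longer holds, and quote a maximum only once the values plateau.

This timing has been established for just one wild-type Env, so keep straight-to-37°C and late-peptide wells to see whether yours benefits. Put the schedule on the specification, and state that it measures capacity under favorable conditions rather than performance at body temperature.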